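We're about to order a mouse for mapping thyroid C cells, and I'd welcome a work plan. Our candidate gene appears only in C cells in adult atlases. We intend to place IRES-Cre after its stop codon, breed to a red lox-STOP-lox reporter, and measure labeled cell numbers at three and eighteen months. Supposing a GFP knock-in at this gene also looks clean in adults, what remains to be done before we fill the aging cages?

A hasty count would treat every red cell as a C cell, when red means only that Cre once acted in that cell or an ancestor. Brief embryonic activity can label an entire mouse. Clean GFP wouldn't settle this: at BCMA, a direct reporter selectively marks antibody-secreting cells in adult blood and lymphoid tissues, yet constitutive Cre activates a sensitive reporter body-wide.

Here is the order I'd follow.

1. Before ordering, look up your gene in public RNA-seq at each stage: oocyte, zygote, the cleavage stages, blastocyst, implantation and early post-implantation. Keep stages separate so that averaging doesn't hide a pulse. Go all the way through, because Mct8-Cre, for example, leaves blastocysts unlabeled and labels virtually every cell by mid-gestation.

2. If transcripts appear, plan for broad recombination and change the design. Use a direct reporter for labeling. For tracing or deletion, the first thing to try is CreERT2 induced in adults, with uninduced controls because sensitive reporters can recombine without tamoxifen.

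3. Whatever the RNA-seq shows, cross heterozygous carriers of any Cre allele you make to the reporter. This step matters most, since it also exposes broad labeling from a leaky engineered allele, which transcript screening would miss.

4. From the first litter, collect thyroid plus brain, liver, kidney, muscle, gut and blood. Process Cre-negative littermates alongside, with identical imaging settings.

5. Stain the thyroid for calcitonin. Call the driver specific only if red cells are calcitonin-positive while follicular cells and the other tissues stay dark. This costs one breeding generation. It reveals broad recombination without dating or repairing it.

Since you only need cell numbers at two ages, fill the aging cages with the GFP knock-in and count GFP-positive, calcitonin-positive cells. Reserve the Cre order, beginning at step 1, for work that needs a permanent mark.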